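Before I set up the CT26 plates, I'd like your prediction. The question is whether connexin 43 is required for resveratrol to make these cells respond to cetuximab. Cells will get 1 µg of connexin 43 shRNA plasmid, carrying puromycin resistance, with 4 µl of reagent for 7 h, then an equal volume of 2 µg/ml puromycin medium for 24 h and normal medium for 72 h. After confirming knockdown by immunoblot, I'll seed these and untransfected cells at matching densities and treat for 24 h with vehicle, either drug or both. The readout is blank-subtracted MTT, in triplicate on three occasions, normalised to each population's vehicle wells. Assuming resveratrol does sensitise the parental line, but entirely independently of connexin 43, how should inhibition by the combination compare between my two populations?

Let's write down what we're comparing: one minus the ratio of combination signal to vehicle signal, within each population. If knockdown or handling changes attachment or MTT reduction per cell, that largely cancels. To get a gap, something must change the proportional response to the drugs.

The main candidate is that only one population experiences transfection and puromycin, which could leave it stressed or select unusually hardy cells. How strong is that pressure? Adding an equal volume gives us 1 µg/ml puromycin for just 24 hours, which is mild for CT26 and unlikely to leave a small, unrepresentative set of survivors. We then allow 72 hours of recovery, enough for roughly three doublings, and reseed at matching densities. Residual stress could shift inhibition a little, but a large shift would probably need cells that were still sick or growing slowly, which we should notice in the raw vehicle readings.

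That mild selection raises a second possibility, that untransfected survivors dilute the knockdown. Your immunoblot checks this just before seeding, and under your assumption the amount of connexin 43 makes no difference to sensitisation anyway.

Finally, resveratrol can alter MTT reduction without a matching change in cell number. That could bias the absolute inhibition, but both populations get the same dose, so we have little reason to expect it to separate them.

We should therefore expect about the same inhibition by the combination in both populations, with a similar gain over the single drugs, even with a convincing knockdown. If the parental cells were inhibited by, say, 40%, the knockdown cells should be near 40% too, within assay scatter. Should a substantial gap appear, we would want an identically handled non-targeting shRNA population before attributing it to connexin 43.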